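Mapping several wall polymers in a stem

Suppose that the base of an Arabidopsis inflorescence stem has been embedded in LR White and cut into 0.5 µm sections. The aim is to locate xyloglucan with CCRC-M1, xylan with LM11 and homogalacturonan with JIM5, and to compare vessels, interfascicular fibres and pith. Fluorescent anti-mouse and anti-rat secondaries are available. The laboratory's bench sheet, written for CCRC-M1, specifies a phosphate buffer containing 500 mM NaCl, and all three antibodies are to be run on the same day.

This panel calls for two buffers. Although one bottle would be convenient, LM and JIM antibodies can bind unreliably in 500 mM NaCl, probably because salt weakens their hold on the glycan. The resulting dim or uneven fluorescence understates the epitope.

The fault is easily misread. CCRC antibodies are raised in mouse and the LM and JIM series in rat, so a salt effect looks just like a bad anti-rat secondary. A bright CCRC-M1 slide says nothing about whether the buffer suits the other two antibodies.

Prepare 10 mM potassium phosphate, pH 7.2, in two batches. The CCRC batch contains 500 mM NaCl (29.2 g/L), and the LM and JIM batch contains 100 mM NaCl (5.84 g/L). Mount sections for the two groups on different slides. Blocking and primary incubation follow the normal routine, and it is prudent to use the matching batch for these steps.

The essential change comes next. **Carry out every buffer wash of the LM11 and JIM5 slides in 100 mM NaCl, and dilute their secondary in the same solution.** A secondary made up in high salt would bathe the bound primary in the very conditions the washes avoided. Use one buffer per antibody across all specimens, and state it in the methods.

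Weak labeling is investigated on replicate neighbouring sections at 100 and 500 mM, with lots, dilutions, times and exposure unchanged. Both conditions need known positive tissue and a no-primary control, as background can rise in lower salt. Recovery of specific signal at 100 mM means that earlier labeling should be repeated. Weak positive tissue in both conditions directs attention to the antibodies. A weak specimen beside bright positive tissue at 100 mM indicates few accessible epitopes, which may reflect masking, substitution or esterification.

The recommendation rests on one laboratory's practical experience. The size of the effect is unmeasured, and individual antibodies may tolerate high salt.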